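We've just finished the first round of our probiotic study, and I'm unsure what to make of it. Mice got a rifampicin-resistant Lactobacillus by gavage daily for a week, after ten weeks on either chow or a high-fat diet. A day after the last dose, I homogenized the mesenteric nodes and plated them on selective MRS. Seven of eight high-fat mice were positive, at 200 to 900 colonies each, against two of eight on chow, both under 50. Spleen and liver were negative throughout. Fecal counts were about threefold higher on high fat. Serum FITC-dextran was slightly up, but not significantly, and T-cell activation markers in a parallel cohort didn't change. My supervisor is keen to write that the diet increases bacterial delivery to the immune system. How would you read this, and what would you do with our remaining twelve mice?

I'd read this as good evidence that more live Lactobacillus is recoverable from the mesenteric nodes on high fat, but it doesn't yet show increased delivery. Counts a day after a week of dosing reflect gut exposure, drainage and survival together. Bacteria lodged in the capsule or attached lymphatics can also give hundreds of colonies without entering lymphoid tissue, even after trimming and rinsing. Whether your strain does that takes microscopy to tell.

Higher exposure probably contributes, although threefold more in feces looks too small to explain the whole gap. Plot node against fecal counts for each mouse, remembering that high-fat mice produce less stool, which can inflate counts per gram. Increased drainage and slower killing are both plausible. Also consider carryover from mesenteric fat, which is harder to trim in obese mice and can harbor bacteria itself. Negative spleens and livers argue against systemic spread, the dextran result says little about transport of whole bacteria, and bulk T-cell markers could easily miss a specific response.

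Assuming the twelve are undosed and split between diets, I'd give one identical gavage, around 10^9 CFU, and harvest three per diet at about 6 hours and three at 48 hours. That only reveals large effects, so if you want one firmer result, use all six per diet at the early time. That would be my choice, since delivery is the claim at stake and an early harvest limits the influence of clearance.

Take the nodes before opening the gut, and fix the same one from each mouse untrimmed. Trim the rest under a dissecting microscope, rinse and weigh them, and plate the entire homogenate. Plate the fat, rinse and ileal contents separately, and confirm some colonies by strain-specific PCR. Higher early node counts at similar ileal loads would support increased drainage. Similar counts would point toward persistence or accumulation with repeated dosing, while counts that track ileal load would favor exposure. Heavily positive fat with clean nodes would suggest carryover.

Serially section the fixed node, since bacteria will be sparse, stain for B220 and CD3, and count bacteria by compartment across whole sections. You'll need a fluorescent version of your strain or a specific antibody. More intact bacteria in B or T zones on high fat, alongside the cultures, would support your supervisor's claim for that time point.

For now, I'd write that "high-fat feeding increased recovery of viable Lactobacillus from mesenteric lymph node homogenates," and report the fecal difference alongside it.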